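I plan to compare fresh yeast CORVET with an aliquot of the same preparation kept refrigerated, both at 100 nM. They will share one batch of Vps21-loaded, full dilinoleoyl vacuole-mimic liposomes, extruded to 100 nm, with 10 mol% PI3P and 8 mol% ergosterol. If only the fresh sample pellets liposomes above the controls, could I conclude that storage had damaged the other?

A blank at one fixed strength can deceive when that strength was chosen for an easier target. Antibody staining validated on tumour cells rich in cytokeratin, for example, misses most cells that make little. CORVET can likewise seem inactive at the 1–2 mol% PI3P customary for HOPS.

That trap requires conditions borrowed from a different target, and yours aren't. You have the PI3P level and complete background that CORVET itself needs, and the fresh sample would demonstrate that they suffice.

So yes, if the result repeats, conclude that storage has reduced tethering activity. Keep the liposomes as planned, and report both tethered fractions beside your buffer-only and Rab-free values.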